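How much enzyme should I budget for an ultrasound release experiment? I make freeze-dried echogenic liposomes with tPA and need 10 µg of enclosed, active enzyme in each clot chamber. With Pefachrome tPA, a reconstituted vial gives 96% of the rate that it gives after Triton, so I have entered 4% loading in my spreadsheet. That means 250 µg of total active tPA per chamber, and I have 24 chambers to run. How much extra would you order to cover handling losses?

Hold the order, because that 4% could be several times too low. Enclosed tPA in these liposomes can cleave small peptide substrates, so your comparison may have counted it as external.

Remeasure with PAI-1, a protein inhibitor that reaches only exposed enzyme. Make four tubes of equal volume containing liposomes with buffer (A), PAI-1 (B), 0.5% Triton X-100 (C), or Triton followed by PAI-1 (D). Use two to four moles of active inhibitor per mole of total tPA, allow five minutes per addition, then dilute and read initial rates.

Your spreadsheet needs 100 × B/A. The activity left in B may look like failed inhibition, but it is your enclosed pool, provided that extra PAI-1 cannot lower it and D is far smaller. Subtract 100 × D/C for a cautious budget. Divide 10 µg by the resulting fraction, multiply by 24, and add whatever you lose in a practice transfer.

Experience varies between labs, so confirm that C stays near A after correcting for Triton's effect on free tPA. If corrected C is clearly higher, use it in 100 × [1 − (A − B)/C].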